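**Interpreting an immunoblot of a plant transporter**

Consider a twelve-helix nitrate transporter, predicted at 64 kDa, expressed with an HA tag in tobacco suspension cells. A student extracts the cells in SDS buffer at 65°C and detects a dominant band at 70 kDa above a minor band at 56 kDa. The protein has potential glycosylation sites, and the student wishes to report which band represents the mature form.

Before naming either band, compare this sample with membranes extracted overnight at 4°C in 1% dodecyl maltoside, cleared, and denatured overnight in reducing SDS buffer at room temperature. Direct SDS extraction with heating, even at 65°C, can turn most of a multipass protein into a discrete aggregate. This may run only about 25% above the monomer and resemble a glycoform, while the actual glycosylated monomer runs below prediction. Spacing alone cannot identify it. An upper band that grows at the lower band's expense under harsh preparation is probably aggregated, whereas one that persists unchanged may be modified.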